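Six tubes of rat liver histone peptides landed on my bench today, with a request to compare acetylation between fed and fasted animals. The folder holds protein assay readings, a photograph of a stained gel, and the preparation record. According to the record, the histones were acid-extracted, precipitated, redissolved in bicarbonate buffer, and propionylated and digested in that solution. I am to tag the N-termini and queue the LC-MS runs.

Do I need the stronger phenyl isocyanate treatment? I would use 5% for 90 minutes on peptides recovered from gel slices, where the normal recipe leaves labeling incomplete. These were digested in solution, so I have no reason to depart from routine. In the hood, I will add 3 µl of fresh 1% reagent in acetonitrile to 10 µl of peptides at pH 8.5. After 60 minutes at 37 °C, I will acidify, dilute, and desalt. As always, I will keep the tag variable in my search so that any unlabeled peptides show up.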